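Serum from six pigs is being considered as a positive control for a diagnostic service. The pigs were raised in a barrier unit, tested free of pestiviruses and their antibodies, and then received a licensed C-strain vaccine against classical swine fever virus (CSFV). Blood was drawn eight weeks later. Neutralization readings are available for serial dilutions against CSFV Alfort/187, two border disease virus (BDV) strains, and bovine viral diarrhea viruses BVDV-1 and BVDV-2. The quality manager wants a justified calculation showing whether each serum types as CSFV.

The calculation follows from what happens when serum is diluted. Suppose a serum contains antibody at concentration A, and its average effectiveness against test strain j is e(j). In a simple model, neutralization fails when A × e(j), divided by the dilution factor, falls below a fixed threshold. The reciprocal endpoint titer T(j) is therefore proportional to A × e(j).

Dividing two titers from the same serum cancels A. The ratio thus shows which strain the antibodies fit better, however strongly the animal responded. Because an endpoint can easily shift by one twofold dilution, convention requires two such steps, or a ratio of four.

Moving from a strain to a species requires one assumption, which is that the test strain adequately represents the virus the animal met. This can fail in sheep infected with a CSFV-related ovine pestivirus. Their antibodies may fit genotype 2 CSFV well but fit genotype 1 worse than BDV, so a panel without genotype 2 points to the wrong species.

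These pigs met only the C-strain, which belongs to genotype 1, as does Alfort/187. The assumption holds, and the ordinary calculation can be applied to the existing panel.

1. Verify that the strains were tested in parallel with acceptable controls.
2. Read each reciprocal endpoint titer, extending the dilutions if a serum still neutralizes in the last well.
3. Let C be the Alfort/187 titer, and let M be the largest titer among the two BDV strains, BVDV-1 and BVDV-2. If none of those is measurable, use the lowest tested dilution factor for M and treat the ratio as a minimum.
4. Calculate R = C ÷ M for each pig.
5. Accept a serum as typing to CSFV when R is at least four. Check that the pigs agree, and repeat any that fall short.

Record the vaccine and test strains on the control's certificate. Genotype 2 testing is unnecessary for this assignment.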